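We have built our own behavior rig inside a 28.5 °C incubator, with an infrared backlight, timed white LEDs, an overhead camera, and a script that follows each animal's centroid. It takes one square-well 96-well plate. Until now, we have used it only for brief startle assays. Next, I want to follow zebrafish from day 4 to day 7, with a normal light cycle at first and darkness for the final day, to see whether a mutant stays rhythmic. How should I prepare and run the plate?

The most important change is to seal the plate with clear optical qPCR film. Over several days, open wells lose water in a homemade rig just as they do in a commercial one. Salt concentration increases by a factor of 1/(1 − f) for a fractional loss f, so losing 15% would add about 18%. Daily refills would produce repeated salinity swings, and opening the incubator could let light into your dark period.

You might expect the fish to suffocate, but sealing causes no evident harm at these ages. Behavior reportedly holds up better, although the improvement has not been measured and steady salinity remains an untested explanation.

1. Run a pilot with wild types to learn how many wells trap air, and allow that many spare larvae.
2. On the evening of day 4, load one fish per well, mixing genotypes across the plate. Bring the embryo medium to about the rim, roughly 650 µL.
3. Dry the rims, roll the film on from one side, and press around each well.
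4. List wells containing bubbles and omit them from analysis. Your script could follow a bubble instead of a fish.
5. Mount the plate, preferably in recirculating water at 28.5 °C. Otherwise, verify the temperature beside it with the backlight running.
6. Tune detection through the film, comparing tracks with raw video with the white LEDs on and off.
7. Record without feeding, refilling, or changing medium. Monitor temperature and tracking from outside.
8. Afterward, inspect the fish and reject any additional wells with bubbles or leaks before comparing genotypes.
9. Plot activity and sleep, defined as at least one unbroken minute of stillness, for each day and night.

Darkness itself lowers activity, so keep the pilot on a normal light cycle and confirm that daytime swimming stays strong to the end. If it declines, check health, temperature, and adhesion, and run sealed siblings against refilled open ones. Pilot again before extending beyond day 7 or changing the film or well size.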